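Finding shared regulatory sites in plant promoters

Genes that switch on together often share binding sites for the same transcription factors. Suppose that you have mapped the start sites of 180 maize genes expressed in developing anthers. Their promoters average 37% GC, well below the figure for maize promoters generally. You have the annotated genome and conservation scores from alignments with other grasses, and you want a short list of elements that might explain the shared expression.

A motif finder judges each pattern against a background model. Training that model on your own regions seems natural, but short AT-rich sites are then expected everywhere, and a real, modest excess may not survive a search over all possible motifs. A genome-wide promoter background can recover such sites, although generic backgrounds can lose other motifs. The essential move is to search under both and deal with composition afterwards.

1. Remove recently duplicated genes. Start with 200 bases upstream of each start site, then try 500, since longer windows can dilute a signal.
2. Build one background from a few kilobases around your start sites and another from all maize promoters. Run MEME with each, changing nothing else. Add a word-enumeration program such as Weeder, and pool every run's candidates.
3. Mask the strongest motif and search again, masking an equal length in controls. This does not replace the second background.
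4. Scan with the candidates and known binding matrices. Lower a score threshold only if the peak near the start grows with little rise in distant matches.
5. Test position. With k proximal sites and m in an equally long adjacent upstream window, use a one-sided binomial test with k + m trials and probability 0.5.
6. Test enrichment against 10,000 dinucleotide-preserving shuffles. Divide the observed count by the shuffled mean, and take p as the fraction of shuffles reaching that count.
7. Test whether site bases are more conserved than other promoter bases with a one-sided rank-sum test.

Correct for the number of motifs and favor those passing all three tests. Plot positions before discarding others, because narrow peaks and GC gradients can defeat window comparisons. Until tested, a motif found only under the generic background may be an artifact. Support for this procedure comes from one gene family, so confirm that your settings recover any established elements before trusting a negative result.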